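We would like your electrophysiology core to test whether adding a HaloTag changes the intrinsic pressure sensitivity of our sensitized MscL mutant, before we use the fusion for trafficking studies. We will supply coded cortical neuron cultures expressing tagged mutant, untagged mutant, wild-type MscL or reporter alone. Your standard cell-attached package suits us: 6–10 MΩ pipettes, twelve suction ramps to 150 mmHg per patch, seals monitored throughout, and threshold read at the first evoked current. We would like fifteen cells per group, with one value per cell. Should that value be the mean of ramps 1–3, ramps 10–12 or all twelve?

MscL opens in response to bilayer tension and needs no cytoskeletal tether. In a neuron, however, the membrane drawn into a pipette initially carries an actin cortex that bears part of the load. The first thresholds therefore reflect both the channel and its mechanical surroundings, and a tag that altered localization could shift them without altering gating.

Suction also changes the patch it tests. Repeated ramps to 150 mmHg tend to peel membrane from the cortex and draw out slack, leaving something closer to a bleb. That would spoil a measurement of sensitivity in an undisturbed neuron, but it helps when the question concerns the channel itself. Ramps 1–3 should carry the most cortical influence, while averaging all twelve would blend different mechanical states.

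The glass has its own effects, since adhesion adds resting tension and tip size influences the curvature that converts pressure into tension. With a common pipette range and coded cultures, these should mainly add scatter. Repeated suction could produce leaks that resemble openings, but seals are monitored, and reporter-only cells reveal endogenous currents under the same treatment. Wild-type MscL shows whether the assay still resolves a known sensitivity difference late in the series. None of these concerns favours the early ramps.

Two risks remain. Patches may still be changing at the end, through creep or channel rundown. Also, the first opening occurs sooner when a patch contains more channels, so reduced surface expression of the fusion could resemble reduced sensitivity. Both can be examined in the planned recordings.

Each cell's value should be the mean of ramps 10–12. If thresholds are still drifting across those ramps, the value should be retained but reported as an apparent threshold, without claiming an intrinsic difference. If tagged and untagged patches differ substantially in maximal current, they should be compared at similar estimated channel numbers before any shift is attributed to gating.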